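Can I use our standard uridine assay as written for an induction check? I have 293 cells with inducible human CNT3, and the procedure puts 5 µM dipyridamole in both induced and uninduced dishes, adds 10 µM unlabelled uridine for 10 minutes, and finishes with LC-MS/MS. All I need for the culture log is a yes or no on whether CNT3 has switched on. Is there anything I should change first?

**Best answer:** Your two readings come from uridine in the cell extracts, with CNT3 supplying extra uptake in the induced dishes. The uninduced dishes show what the same buffer gives without induction.

Dipyridamole becomes a problem in this assay when someone needs a wide ratio between those readings. At 5 µM it approximately doubles the induced signal but nearly quadruples the control, so the ratio is halved. For that purpose, you would use 50 nM nitrobenzylthioinosine (NBMPR) instead, or get almost the same ratio without an inhibitor.

You only need a yes or no, though. Even with dipyridamole, induced cells read nearly ten times the controls, which is ample for seeing that induction has worked. The drug doesn't hide CNT3 activity, and the absolute difference between the dishes actually gets larger.

Treat both sets identically, with dipyridamole in each, and compare the induced signal with the uninduced signal from the same run. Keep your protocol as it is, and log a yes when the induced dishes stand clearly above their controls.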